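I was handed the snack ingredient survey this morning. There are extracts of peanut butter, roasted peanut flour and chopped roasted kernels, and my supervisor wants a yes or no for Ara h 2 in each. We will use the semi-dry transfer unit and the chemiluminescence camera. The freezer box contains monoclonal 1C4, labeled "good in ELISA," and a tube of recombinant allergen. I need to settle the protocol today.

My instinct is to work out conditions on the recombinant and skip DTT, since all those disulfides might support the epitope. But 1C4 sees recombinant protein whether or not I reduce it, so that pilot would approve either buffer. The allergen from roasted peanuts can stay completely undetected until it is reduced, and all my samples are roasted. I could end up reporting three false negatives. The ELISA label says nothing about this, and a longer exposure cannot make an antibody bind.

So DTT goes in. I will put 10 µL of 4× SDS buffer with 300 mM DTT into 30 µL of extract and give it ten minutes at 95 °C.

The evidence is narrow and may not carry over to every food, so my pilot will use the flour extract itself, with and without DTT, spaced apart. I will stain a twin gel too, remembering that the allergen is only part of the total protein. If paired bands appear around 16–18 kDa only after reduction, I will count that as a yes.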